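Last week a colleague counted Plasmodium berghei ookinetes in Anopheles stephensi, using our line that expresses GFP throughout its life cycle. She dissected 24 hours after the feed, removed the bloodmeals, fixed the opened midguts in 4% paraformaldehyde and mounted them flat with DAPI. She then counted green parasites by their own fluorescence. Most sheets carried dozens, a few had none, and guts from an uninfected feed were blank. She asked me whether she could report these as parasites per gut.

Counting on fixed sheets is the usual approach, and its weakness is that fixation can stop an antibody from recognising the parasite. The anti-Pfs25 clone 32F71 apparently fails in this way on paraformaldehyde-fixed Plasmodium falciparum ookinetes, so heavily infected guts can look empty. Uninfected controls cannot expose the failure because they are blank either way. With that antibody, I would have asked for unfixed guts to count early oocysts, or serial sections to locate invading ookinetes.

Her counts, however, come from the fluorescence of GFP made by the parasite. No antibody has to bind, and GFP ordinarily remains fluorescent after routine paraformaldehyde fixation. The bright parasites on most of her sheets agree with this. A few empty guts are normal, since infection varies widely between mosquitoes.

I told her to go ahead with the preparation she has. She should count each sheet through its full depth, keep the zeros in the data, and report the proportion of positive guts alongside the number of fluorescent parasites per gut.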